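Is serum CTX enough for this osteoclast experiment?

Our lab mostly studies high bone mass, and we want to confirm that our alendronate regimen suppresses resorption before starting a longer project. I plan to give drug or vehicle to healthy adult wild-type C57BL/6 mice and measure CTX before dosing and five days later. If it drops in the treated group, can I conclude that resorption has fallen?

Yes. CTX is a poor guide to osteoclast function in certain mice that already have dense bones with osteoclasts in them. With global Snx10 deficiency, for instance, it can sit at around 2.5 times normal while the cells barely resorb in culture. Such lines need their cells tested directly against wild-type controls.

Your mice start with normal skeletons, and you are sampling after only five days. That removes the concern whichever of the suggested, still untested, explanations is right. One involves a greatly enlarged bone surface covered in weak osteoclasts, and your animals' bone surface will hardly have changed. The other involves low calcium, high parathyroid hormone and rickets. Any rise in parathyroid hormone after dosing would tend to raise CTX, so it would oppose the fall you are looking for.

Bleed at the same time of day with the same fasting conditions, put each mouse's paired samples on one plate, and compare the change from baseline between drug and vehicle. If CTX falls relative to vehicle, conclude that resorption is reduced and start your longer project.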